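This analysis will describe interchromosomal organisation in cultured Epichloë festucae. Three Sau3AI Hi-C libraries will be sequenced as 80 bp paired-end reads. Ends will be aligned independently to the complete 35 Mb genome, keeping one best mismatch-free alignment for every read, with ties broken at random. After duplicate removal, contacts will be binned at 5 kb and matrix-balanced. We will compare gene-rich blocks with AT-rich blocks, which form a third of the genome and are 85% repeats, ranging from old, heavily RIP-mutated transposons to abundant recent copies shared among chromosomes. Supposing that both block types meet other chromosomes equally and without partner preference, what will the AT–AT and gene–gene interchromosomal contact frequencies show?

Old, RIP-mutated repeats will often map uniquely, but 80 bp reads from recent copies will match several chromosomes perfectly. Most Hi-C pairs join nearby sequences, so randomly placing either end turns abundant local AT contacts into false interchromosomal AT–AT contacts. Genuine interchromosomal contacts are sparse, so modest misplacement can dominate them. Gene-rich reads largely escape this, and balancing equalises coverage without correcting partners. We should therefore require both ends to map uniquely, mask poorly mappable bins and rebalance before interpreting any enrichment.

As currently planned, AT–AT frequencies will exceed gene–gene frequencies despite equal true contact, falsely suggesting that AT-rich blocks cluster between chromosomes.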